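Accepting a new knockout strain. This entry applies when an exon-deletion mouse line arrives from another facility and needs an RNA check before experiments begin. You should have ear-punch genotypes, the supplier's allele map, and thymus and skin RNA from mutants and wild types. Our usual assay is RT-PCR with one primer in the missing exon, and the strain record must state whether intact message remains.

1. Search reference and alternative assemblies for intronless matches to the spliced mRNA before predicting blank lanes. These retrocopies survive the deletion and can keep both primer sites, so their transcripts can give a true null a wild-type-sized band. Absence from expression databases does not prove them silent.

2. Align any copies with the gene and pick a restriction site present only in the parental amplicon, because length cannot distinguish them.

3. Run both genotypes' products with and without digestion. Look for fragments that appear in wild types and vanish in mutants, since these represent the intact message. Include pure parental product to reveal incomplete cutting.

4. Clone any mutant band and sequence several inserts, because multiple copies may migrate together. Match variants to genomic loci to exclude polymerase errors. Parental sequence calls for checking contamination, genotypes and the deletion itself.

5. Keep DNase treatment and no-RT controls to exclude genomic DNA, but remember that retrocopy RNA passes both.

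6. Amplify with primers outside the deletion too, because the usual assay misses exon-skipped transcripts.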